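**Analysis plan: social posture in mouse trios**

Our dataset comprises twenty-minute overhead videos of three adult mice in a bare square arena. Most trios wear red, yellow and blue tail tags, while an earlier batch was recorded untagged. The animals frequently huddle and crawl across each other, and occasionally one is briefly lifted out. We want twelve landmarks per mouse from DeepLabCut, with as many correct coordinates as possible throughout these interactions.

Pose coordinates for groups normally come from detecting points, assembling animals and linking them through time. Huddles disrupt the last two stages, so multi-animal mode drops points and exchanges identities, and heavier labeling changes little. Our central decision is to use single-animal mode with identity written into each body part's name, so that every point is always predicted.

1. Tagged videos will be used directly. For untagged trios, we will run a multi-animal tracker with about six points per mouse, since two can fail, correct its swaps, and draw two individually colored points on each mouse. That batch will be trained and analyzed on the marked videos.
2. We will create the project with `multianimal=False`.
3. We will define 3 × 12 = 36 parts, including `red_nose`, `yellow_nose` and `blue_nose`, with skeleton links only within a mouse.
4. Annotators will label all three mice by marker color, sampling contacts generously.
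5. We will add about 200 frames per round until held-out accuracy levels off.
6. We will hand-label held-out crowded and uncrowded scenes. A correct prediction must have the right mouse and landmark and fall within our chosen tolerance of 5 mm.
7. We will calculate target match (correct points / all ground-truth points) and prediction match (correct points / predicted points). Target match will decide between models, because prediction match overlooks omissions.
8. Misplacements, wrong landmarks and wrong identities will be tallied separately, as the first two may rise. Sudden jumps and implausible body lengths will be flagged.
9. Intervals when a mouse is lifted out will be deleted, because absent animals still receive coordinates.

We expect little benefit when the mice are apart. The evidence is limited, comes from DeepLabCut 2.2.3 and does not cover newer crowd-specific models, so a multi-animal model trained on identical annotations will serve as our check.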